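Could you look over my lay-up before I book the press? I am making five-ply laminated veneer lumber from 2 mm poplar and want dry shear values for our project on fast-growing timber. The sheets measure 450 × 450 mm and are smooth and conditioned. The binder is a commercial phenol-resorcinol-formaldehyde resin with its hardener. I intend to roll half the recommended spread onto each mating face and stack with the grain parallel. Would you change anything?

Go ahead and coat both faces. That practice becomes a concern when citric acid is the sole binder, where the wood's own polymers act as the adhesive and two coated poplar faces can separate badly. Such joints need one treated face against bare wood. Your resorcinol resin cures into its own glue line, and spreading it on both surfaces is ordinary practice that helps wet them. Divide the spread as planned, follow the supplier's assembly time, pressure and curing conditions, then condition the panels and measure dry shear.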